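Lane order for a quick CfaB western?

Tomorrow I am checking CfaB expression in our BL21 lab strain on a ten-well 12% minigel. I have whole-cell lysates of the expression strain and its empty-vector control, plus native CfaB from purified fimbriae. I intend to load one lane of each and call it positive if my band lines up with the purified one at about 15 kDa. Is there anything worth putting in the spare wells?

Add a lane of purified CfaB spiked into empty-vector lysate, and use that as your size reference. Lysate can slow CfaB, so your current rule could reject a real positive for sitting too high.

Spike before adding sample buffer, aim for similar band strength, and load equal cell equivalents from matched cultures. Run pure, spiked, test and empty-vector lanes together. Call it positive when the test matches the spiked band and the empty-vector lane lacks it. The shift is not well characterised, so measure the gap between pure and spiked bands on repeat gels.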